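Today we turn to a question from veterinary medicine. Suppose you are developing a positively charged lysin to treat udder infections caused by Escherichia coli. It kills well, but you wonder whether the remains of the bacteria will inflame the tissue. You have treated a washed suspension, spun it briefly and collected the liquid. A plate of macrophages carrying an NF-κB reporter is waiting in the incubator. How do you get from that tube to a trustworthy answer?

Give the macrophages unfiltered liquid. Your instinct will be to sterilize it through a 0.22 µm membrane, but that can take a severalfold response down to baseline, perhaps because lysin gathers the inflammatory molecules into clumps too big to pass. Establish sterility on agar instead: neutralize the enzyme, spread 100 µL, and require no colonies after at least a night at 37°C. If anything grows, treat harder. The evidence comes from one enzyme and another species, so run a filtered portion alongside, purely to see what your own sample loses.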